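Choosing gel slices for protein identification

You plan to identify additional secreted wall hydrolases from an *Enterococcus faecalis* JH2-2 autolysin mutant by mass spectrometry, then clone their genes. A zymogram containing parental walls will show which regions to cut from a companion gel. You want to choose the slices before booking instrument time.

The risk is that an active enzyme never gets sampled. JH2-2 AtlE produces no band on parental walls, although it produces one on autoclaved cells of a poorly cross-linked mutant.

Change the guide gels before cutting. Collect JH2-2 and its Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative at roughly OD600 0.3. Autoclave both, treat half of each with trichloroetic-free 1 M HCl to strip wall polymers, wash, and embed equal amounts separately. Never rely on stripped cells alone, because in suspension the treatment benefits some enzymes while leaving AtlE unable to digest. Apply 20 µL of overnight supernatant per lane, with positive and negative controls. Incubate the finished gels in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton for 72 hours at 37°C.

This fix is not guaranteed. Weakened cells work for AtlE, but may not reveal other enzymes and have not been shown to outperform parental cells handled identically.

Cut slices matching bands on any of the four gels, and verify the resulting candidates by deletion and complementation.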